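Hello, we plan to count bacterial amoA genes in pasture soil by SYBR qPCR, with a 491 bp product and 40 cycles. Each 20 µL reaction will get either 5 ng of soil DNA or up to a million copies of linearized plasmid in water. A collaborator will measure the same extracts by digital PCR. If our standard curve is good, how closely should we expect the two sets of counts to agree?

Your calibrator and your unknowns differ in more than the quantity being measured, since one is nearly alone in its tube and the other has plenty of company. A calibration transfers only if both respond alike, and in an exponential process a small difference compounds at every step.

Your top standard holds a few picograms of DNA, against nanograms in the samples. With long SYBR products, such sparse wells can amplify much less efficiently, possibly because DNA sticks to plastic. The standards then cross the threshold late, so your counts could exceed your collaborator's severalfold, even with a respectable standard curve.

Give every well some background. Put pUC19, checked for primer binding sites, into the master mix shared by standards, samples and blanks, at 0.05 ng/µL final. That is 1 µL of a 1 ng/µL stock per reaction. Not every mix responds, so try yours with and without it. Export fluorescence without baseline subtraction, fit the individual curves in LinRegPCR, and look for standards and samples to agree in efficiency, within 70–110%.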